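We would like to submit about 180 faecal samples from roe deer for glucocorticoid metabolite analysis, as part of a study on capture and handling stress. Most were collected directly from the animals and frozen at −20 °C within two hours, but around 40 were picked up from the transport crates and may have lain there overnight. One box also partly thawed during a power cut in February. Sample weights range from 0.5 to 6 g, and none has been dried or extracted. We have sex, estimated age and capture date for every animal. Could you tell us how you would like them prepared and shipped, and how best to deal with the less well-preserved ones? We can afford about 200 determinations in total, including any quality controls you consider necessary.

Please send all the samples frozen, without drying or extracting them. We would homogenise each, extract 0.5 g in 5 ml of 80% methanol, and use an 11-oxoaetiocholanolone enzyme immunoassay. The smallest samples are sufficient.

- Use leakproof tubes with freezer-proof labels, and bag the crate samples and thawed box separately.
- Ship by overnight courier early in the week, with dry ice for three days. Confirm the date and any import permits with us first.
- Include a spreadsheet with your animal data, capture and collection times, delay to freezing, thaw history and any urine contamination.

We would measure the less well-preserved samples too, but flag them and run the statistics with and without them, since bacteria can shift metabolite readings either way.

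Of the remaining 20 determinations, allow eight for pooled controls across plates and four for a dilution series. Use eight to test storage by splitting two large, well-preserved samples into four portions each: kept frozen, left overnight at crate temperature, briefly thawed, and thawed for a day. This will reveal large effects, though it won't provide a correction factor.

Faecal metabolites lag behind blood cortisol by roughly 12 hours in roe deer. Samples taken at capture therefore reflect pre-capture levels, while overnight crate samples may contain your stress response, confounded with storage, so analyse them as a separate group.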